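A drug that never emerges in a microneedle test is easily judged unable to cross skin. Yet hydrogel needles held by a loose weight under a liquid reservoir can simply lift out, after which they deliver nothing.

Similarly, an enzyme attached to mineral particles may seem inactivated when the particles lose activity. After mild crosslinking, however, a releasing solution can still strip it off, and the missing activity turns up in the liquid. In both cases, failed attachment passes for a property of the thing being tested.

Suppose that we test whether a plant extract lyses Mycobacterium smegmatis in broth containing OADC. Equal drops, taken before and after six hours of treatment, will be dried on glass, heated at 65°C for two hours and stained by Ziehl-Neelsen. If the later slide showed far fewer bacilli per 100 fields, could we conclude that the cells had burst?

The count is made only after a deposit has been repeatedly flooded. Loosely held material departs during such handling, and its absence looks like destruction. Here the glass is the support, as the skin and particles were, and the bacilli may be intact in the sink. Uneven losses could invent lysis or hide it, so no conclusion is justified.

Heat leaves much of a broth smear free to wash off, despite the albumin in OADC. Subsequent UV-C makes that albumin hold, probably by crosslinking it. Repeat the experiment, giving all heat-fixed slides 10 minutes at about 3.5 mW/cm², uncovered and face up, or at least four hours under a closed cabinet's germicidal lamp. Because UV can weaken acid-fast staining, confirm that counts follow a dilution series of untreated cells in the same broth before interpreting sparse slides.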